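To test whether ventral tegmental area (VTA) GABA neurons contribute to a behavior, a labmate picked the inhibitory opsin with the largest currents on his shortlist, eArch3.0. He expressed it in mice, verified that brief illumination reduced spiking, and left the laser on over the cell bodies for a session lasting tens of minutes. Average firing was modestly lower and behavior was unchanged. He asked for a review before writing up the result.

The telling detail is that the validation lasted seconds while the experiment lasted tens of minutes. In these cells, eArch3.0 can lose much of its effect within the first minute, for reasons that remain unclear. His modest average could conceal strong initial suppression followed by nearly normal firing, producing a false negative. Neither large photocurrents nor brief responses exclude this.

He should rebuild the experiment around eNpHR3.0, which can keep working for about 30 minutes. Direct comparisons are scarce and outcomes across labs are inconsistent, so he needs to verify that in his own animals.

First, inject about 0.5 µL of Cre-dependent AAV5-eNpHR3.0 per site into both sides of the VTA in Vgat-Cre mice. Allow four weeks or more for expression. Use 200 µm, 0.22 NA fibers carrying about 10 mW of continuous 532 or 561 nm light, with equal power and duration for fluorophore-only controls. Dimmer light heats less, but needs its own persistence check.

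Next, find responsive units in optrode pilots with one-second pulses separated by ten seconds. Keep those whose decrease beats 95% of the differences generated by shuffling light-on and light-off bins.

Then run the decisive check by illuminating for an entire session. Express each bin as 100 × light-on activity / light-off activity, using seconds-long bins for the opening minute and minutes-long bins afterward. Match behavioral state, since stress alone shifts these neurons' firing. Test every bin against 100% with one-sample tests and Bonferroni correction, and confirm that early and late suppression are similar. A climb toward 100% means the cells are escaping.

A downstream signal can add support only in a state where it depends on these neurons. If behavior is scored after the light ends, record then too, because chloride loading and rebound are possible. Even a successful pilot does not by itself justify claiming complete silencing.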